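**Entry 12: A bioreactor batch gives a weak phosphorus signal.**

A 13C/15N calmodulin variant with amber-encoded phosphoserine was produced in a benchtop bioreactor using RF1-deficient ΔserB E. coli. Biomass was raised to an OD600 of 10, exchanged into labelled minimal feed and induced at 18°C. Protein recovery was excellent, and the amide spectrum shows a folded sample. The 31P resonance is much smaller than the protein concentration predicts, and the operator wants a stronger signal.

**Remedy.** Remake the sample from a dilute culture grown directly in complete labelled medium, and keep it warm throughout expression. Seed a medium such as Celtone complete with one hundredth of its volume of non-inducing overnight starter. Hold it at 37°C and induce with 1 mM IPTG when the OD600 reaches 0.6–0.8, however much more biomass the vessel could support. Omit the medium exchange.

**Likely cause.** With RF1 absent, failed phosphoserine insertion still yields complete chains, because ordinary tRNAs misread the amber codon. Dense, cold production can leave as little as a tenth of the protein phosphorylated. Neither extra scans nor phosphatase inhibitors will repair that sample.

**Confirmation.** Examine the site by mass spectrometry. Serine, 80 Da below the intended mass, suggests phosphate removal, whereas glutamine or another residue indicates misreading.

**Before the next run.** Rehearse without isotopes at 25, 30 and 37°C, since support for these settings is limited and your site may differ. Select the condition with the largest shifted share on a Phos-tag gel, using unphosphorylated protein as a reference. A residual 10–20% of unmodified protein is normal, and ion exchange may remove it.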